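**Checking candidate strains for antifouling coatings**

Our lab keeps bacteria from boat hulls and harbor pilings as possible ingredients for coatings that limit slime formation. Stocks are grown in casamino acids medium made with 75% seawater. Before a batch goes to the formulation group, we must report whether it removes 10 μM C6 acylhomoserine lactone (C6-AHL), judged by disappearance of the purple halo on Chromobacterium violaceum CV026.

Spiking the culture itself is the usual shortcut, but it can pass every batch, including useless ones. This medium can wipe out the halo without a single cell present, as can seawater R2A. Always move the cells into phosphate-buffered saline (PBS) unless your sterile medium preserves a strong halo after the full incubation. The cause has not been pinned down, so do not trust added buffer alone.

1. **Test the PBS first.** AHL incubated in it must give a strong halo, or later losses mean nothing.
2. **Grow the batch until turbid in its normal medium.** Strains from dilute media may not grow in marine broth.
3. **Spin 0.5 mL for 5 minutes at 7,000 × g, remove all liquid and rinse once with PBS.** This matters most, because it removes the source of false passes.
4. **Resuspend in 0.5 mL PBS with 10 μM C6-AHL.** Shake overnight at 30°C and 150 rpm. Include cell-free tubes with and without AHL to show full and background color.
5. **Confirm a final pH below 7.5.** Alkali inactivates the signal by itself.
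6. **Plate equal volumes of cleared supernatant so that halos are comparable.** Use 6 mm wells in LB agar topped with 5 mL of 0.7% agar containing a 1:100 dilution of overnight CV026.
7. **Read after 24 hours at 30°C.** Reject the run unless the incubated AHL control is plainly purple, since loss could otherwise be unrelated to cells.
8. **Verify new positives.** Halo loss with cells held at 100°C for 15 minutes suggests adsorption or heat-stable activity. Analyze ethyl acetate extracts by liquid chromatography with mass spectrometry, taking percent loss as 100 × (1 − sample signal / incubated control signal).
9. **Record negatives as "not detected."** Secreted enzymes were discarded, and some strains need more salt. Any saltier buffer must pass step 1.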